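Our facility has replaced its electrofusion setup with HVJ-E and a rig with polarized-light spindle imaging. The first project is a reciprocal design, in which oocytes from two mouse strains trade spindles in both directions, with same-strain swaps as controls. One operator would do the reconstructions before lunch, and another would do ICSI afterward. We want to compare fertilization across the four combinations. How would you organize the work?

Have your ICSI operator go first, passing a few intact, injected recipients at a time directly to the person swapping spindles. Giving up electrical pulses does not eliminate activation, because aspiration and HVJ-E fusion can also restart meiosis. Over lunch, some eggs could leave metaphase unfertilized, and a more easily activated strain could look like an incompatible one.

For all four combinations, use the imaging to steer the injection clear of the spindle, and reserve separate uninjected oocytes as donors. Give recipients 5–10 minutes in about 2.5 µM cytochalasin B right away, then enucleate. Coat half the donor karyoplast with HVJ-E for 40–60 seconds, tuck it under the zona, and maintain membrane contact for 3–5 minutes. Wash out the drug thoroughly after fusion.

Report the share of reconstructions with two pronuclei and a second polar body, which can come near each recipient strain's ICSI-only value. Because results vary among labs, pilot both sequences side by side in your strains, using around 80 equally aged eggs per sequence.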